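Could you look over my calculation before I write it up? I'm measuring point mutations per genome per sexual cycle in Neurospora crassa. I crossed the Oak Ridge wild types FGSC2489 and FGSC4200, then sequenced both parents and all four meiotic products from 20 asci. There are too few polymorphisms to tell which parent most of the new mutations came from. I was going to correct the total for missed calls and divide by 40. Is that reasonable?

Each parental nucleus undergoes repeat-induced point mutation (RIP) before fusion, so an ascus holds the sum of two separate contributions. Averaging misleads when one parent is deficient, as with the natural rid mutant Mauriceville (FGSC2225), which a proficient mate does not rescue. The average then falls to about half the proficient rate. Both your parents are standard Oak Ridge strains with established RIP activity, so go ahead and divide by 40. You don't need parental assignments.

Count every 2:2 mutation once per ascus, noting 3:1 events separately. Group the counts into duplicates (over 65% identity for at least 100 bp), their 400 bp flanks and other sequence. Divide each by the fraction of simulated mutations your pipeline finds there, add them, and divide by your 40 parental genomes.

Expect mostly clustered C-to-T or G-to-A changes in duplicates. If you want a coding rate, count those mutations directly. Describe the result as the rate for this Oak Ridge cross, since proficient backgrounds differ considerably.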